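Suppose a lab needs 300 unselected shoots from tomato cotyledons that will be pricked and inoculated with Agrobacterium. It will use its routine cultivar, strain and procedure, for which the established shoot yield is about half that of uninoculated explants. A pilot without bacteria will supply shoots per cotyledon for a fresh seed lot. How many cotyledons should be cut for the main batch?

Expected shoots equal N × u × f, where N is the number of cotyledons, u is the uninoculated yield, and f is the factor by which the procedure changes it.

Assuming f is below one fails in pricked immature Cam139 camelina embryos, where inoculation with LBA4404/pSB1 more than doubles unselected shoots. For this tomato culture, however, f is already known to be about 0.5 under the very same procedure, so the usual discount is correct.

Solving 300 = N × u × 0.5 gives N = 600/u. Measure u and cut that many cotyledons, rounding up.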